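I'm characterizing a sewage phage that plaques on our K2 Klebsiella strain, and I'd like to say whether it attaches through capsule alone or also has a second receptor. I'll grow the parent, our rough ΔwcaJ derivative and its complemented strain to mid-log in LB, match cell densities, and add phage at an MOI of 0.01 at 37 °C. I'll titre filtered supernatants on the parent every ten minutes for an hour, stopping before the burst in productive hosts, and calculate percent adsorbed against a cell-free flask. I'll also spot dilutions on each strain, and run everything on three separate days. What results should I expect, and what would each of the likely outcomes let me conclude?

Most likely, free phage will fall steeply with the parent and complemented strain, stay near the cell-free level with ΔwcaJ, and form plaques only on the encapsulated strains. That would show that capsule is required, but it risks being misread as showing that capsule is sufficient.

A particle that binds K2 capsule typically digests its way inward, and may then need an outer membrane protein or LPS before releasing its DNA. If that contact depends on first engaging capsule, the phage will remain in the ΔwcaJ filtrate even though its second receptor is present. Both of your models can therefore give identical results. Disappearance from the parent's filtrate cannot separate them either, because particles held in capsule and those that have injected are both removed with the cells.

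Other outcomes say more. Their meaning depends, though, on how you know that ΔwcaJ has nothing capsular left to bind. Rough colonies show only that bulk capsule is gone. The genetics would predict complete loss, and it took experiment to find that some keep large polysaccharide and adsorb much of the phage over an hour without giving plaques. That polymer is a suspected cause on thin evidence, and laboratories' results differ, so check your strain.

Run your assay with a second, different capsule mutant alongside, and compare polysaccharide from equal cell numbers on an alcian blue gel. Binding confined to strains with large polymer would point toward leftover capsular material, although the stain does not identify it. Binding without detectable polymer, especially with individual plaques, would make another receptor worth testing. No binding, with rescue by complementation, would support capsule dependence. Complementation cannot tell you what the mutant retains, so until you have the gel, report any ΔwcaJ adsorption with residual capsular material not excluded.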